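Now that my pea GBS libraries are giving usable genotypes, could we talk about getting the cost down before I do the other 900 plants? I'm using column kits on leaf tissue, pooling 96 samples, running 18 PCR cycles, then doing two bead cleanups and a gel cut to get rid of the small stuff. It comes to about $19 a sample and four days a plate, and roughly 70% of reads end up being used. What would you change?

I'd replace the columns first, since they're probably your biggest avoidable cost. Bead mill young leaves in 96-well racks and use plate CTAB or a magnetic bead prep, typically around $1 a sample or less for CTAB against $3 to $5 for columns. Beads are better if you want to avoid chloroform.

Next, stop making the small stuff. Needing two cleanups and a gel suggests excess adapter is forming dimers. Try a half, a quarter and an eighth of your current amount, with one 0.8x bead cleanup after pooling and another after PCR. Compare 14 cycles with 18 as well. If the trace shows almost nothing near 130 bp or below, drop the gel. That mostly saves time, but if dimers also explain your lost reads, reaching 85% usable would cut sequencing needs by about 18%. If the small material is short genomic inserts, try tighter bead selection instead.

A sharp 90 bp peak before cleanup, absent from a water blank, could be mispriming on mitochondrial DNA. That's a problem in common bean PstI libraries, but uncertain in pea. If you see it, test annealing at 72°C, primers permitting, and washing ground leaf in buffer with 0.5% Triton X-100 before lysis to deplete organelle DNA.

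Then subsample your existing reads to half and call genotypes again. If enough markers survive, as they may with inbred peas, pool 192 using extra barcodes or indexed PCR primers. Get a quote for sequencing all 900 together, too.

Before committing, take 24 already genotyped plants through the new method. Dropping the gel changes which loci you sample, so check marker overlap as well as concordance, and keep the cut if overlap suffers.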